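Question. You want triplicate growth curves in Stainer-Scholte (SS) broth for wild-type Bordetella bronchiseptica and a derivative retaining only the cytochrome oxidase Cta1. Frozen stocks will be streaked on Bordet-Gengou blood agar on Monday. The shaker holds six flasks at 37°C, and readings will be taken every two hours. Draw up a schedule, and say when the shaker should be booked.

Model answer. The cells will be raised under one set of conditions and measured under another. Living material keeps a physiological record of its recent past, so the days before an assay can decide its outcome. Adult rat insulin-producing cells illustrate this: after about a week in serum-free culture they are alive but, for unknown reasons, no longer divide in response to glucocorticoids.

Here the relevant past is the blood agar. The tempting schedule puts colonies into broth on Thursday, but this mutant is known not to grow after that transfer. All three replicates would fail together, wrongly suggesting that Cta1 cannot support growth. After a passage on SS agar, it grows in broth much like wild type. The reason has not been established.

The schedule must therefore include that passage. Streak the mutant on Monday and wild type on Tuesday, giving them 72 and 48 hours. On Thursday, restreak both on SS medium set with about 1.5% agar and supplemented like the broth. Inspect daily, allowing two to three days at 37°C. Book the shaker provisionally from Saturday into the following week. Start three broths per strain from separate SS agar colonies, and once they have grown, dilute each to an OD600 of 0.1 to begin the curves.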